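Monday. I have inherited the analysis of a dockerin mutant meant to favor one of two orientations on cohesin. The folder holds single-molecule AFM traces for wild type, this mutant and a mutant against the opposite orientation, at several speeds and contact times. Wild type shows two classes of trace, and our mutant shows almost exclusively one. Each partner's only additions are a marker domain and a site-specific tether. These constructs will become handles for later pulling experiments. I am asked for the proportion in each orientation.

A population that nearly disappears makes me ask what else was on the molecule. Had this been FRET, I would be looking at mutation and dye together. A dye, even on a terminus, can weaken one orientation enough that a mild mutation seems to abolish it, while wild type keeps both peaks. I would then need the mutant measured with and without dye by another technique.

But these proteins carry only markers and tethers, and they will keep both in use. There is no dye to remove and no change of construct between measurement and application. I can count the classes as usual.

First, I will keep only single-tether traces in which the marker on each partner unfolds, applying identical criteria to all three proteins.

Second, I will assign each trace from its whole shape, including contour-length increments. Final force alone could mislead me, because a strong complex can break at low force once a stabilizing domain has unfolded. This is where most of my care should go.

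Third, I will check that class fractions stay steady across speeds and that the two mutants move them in opposite directions. That supports reading the classes as orientations.

Fourth, I will calculate f as the number of traces in the targeted orientation divided by all assigned traces. I will attach a binomial confidence interval, compare cantilevers and note how many traces I could not assign. An empty class gets an upper limit.

Fifth, I will divide the mutant's f/(1−f) by the wild type's to express the strength of the mutation.

Finally, I will look across contact times, since a brief touch can reflect association rates more than equilibrium. I will report the fraction at the contact time planned for the handles. The files I have are enough for the job.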